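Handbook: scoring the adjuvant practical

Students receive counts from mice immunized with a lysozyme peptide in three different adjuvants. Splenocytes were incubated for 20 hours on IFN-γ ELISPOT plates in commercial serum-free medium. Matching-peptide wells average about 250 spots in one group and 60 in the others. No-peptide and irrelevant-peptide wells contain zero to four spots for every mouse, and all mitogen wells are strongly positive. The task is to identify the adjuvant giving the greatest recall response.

1. Read the no-peptide counts mouse by mouse. Commercial medium can stimulate cells from a single immunization group, or a few of its members, so one group's clean wells cannot vouch for another's. High counts would call for testing the same cells in that medium and protein-free RPMI. Here every animal has negligible background, including the strongest responders, so score the existing plates as usual.

2. Confirm the remaining controls. Quiet irrelevant-peptide wells support specificity, and strong mitogen responses show that the cells could secrete IFN-γ.

3. Average each animal's replicates and subtract its no-peptide mean from its matching-peptide mean. With so few background spots, subtraction cannot conceal a meaningful response.

4. Multiply the difference by 1,000,000 divided by the cells plated per well. This expresses all results as spots per million splenocytes.

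5. Compare adjuvants using one value per mouse, because wells from the same spleen are not independent. Report the group differences with confidence intervals, and interpret the higher counts as stronger peptide recall.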